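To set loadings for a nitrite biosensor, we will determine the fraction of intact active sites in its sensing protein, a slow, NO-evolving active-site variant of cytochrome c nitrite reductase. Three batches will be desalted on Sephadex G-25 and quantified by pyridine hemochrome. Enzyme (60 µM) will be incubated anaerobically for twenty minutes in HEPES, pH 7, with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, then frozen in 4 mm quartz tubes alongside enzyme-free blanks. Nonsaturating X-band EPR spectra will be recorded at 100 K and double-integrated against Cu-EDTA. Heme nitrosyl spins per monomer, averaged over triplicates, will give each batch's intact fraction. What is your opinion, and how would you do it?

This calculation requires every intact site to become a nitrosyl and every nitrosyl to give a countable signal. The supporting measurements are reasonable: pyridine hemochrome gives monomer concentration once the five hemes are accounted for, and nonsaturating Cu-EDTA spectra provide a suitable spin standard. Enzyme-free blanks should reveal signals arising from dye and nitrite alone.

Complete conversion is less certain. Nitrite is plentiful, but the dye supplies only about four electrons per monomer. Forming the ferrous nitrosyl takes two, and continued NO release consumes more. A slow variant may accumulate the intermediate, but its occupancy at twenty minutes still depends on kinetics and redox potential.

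What refills a site once its NO leaves? Making another nitrosyl from nitrite costs electrons, and a few turnovers would drain this dye. Intact sites could then stand empty and be scored as damaged, with triplicates agreeing and blanks showing nothing. Waiting longer cannot replace the electrons. However, NO binding is reversible, so excess free NO should keep reduced sites occupied without further turnover.

The planned count is therefore a lower bound, and two changes are recommended. After reduction, add an NO donor in large excess, roughly 2 mM diethylamine NONOate, and keep the sample capped and anaerobic. Then freeze only once the nitrosyl signal has plateaued, finding that time from pilot aliquots, since a slow variant may need well over twenty minutes. Set loadings from the plateau count.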